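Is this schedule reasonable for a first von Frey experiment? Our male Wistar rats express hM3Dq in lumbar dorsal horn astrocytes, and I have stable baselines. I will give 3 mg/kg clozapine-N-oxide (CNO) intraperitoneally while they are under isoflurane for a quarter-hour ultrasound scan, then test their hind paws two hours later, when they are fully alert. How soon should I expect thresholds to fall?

Your rats will be lying anesthetized just as the astrocytes become active, so thresholds may never fall. Touch and movement during those first minutes appear to decide whether nociceptive synapses strengthen; without that input, they weaken. Being alert at testing does not make up for it. Scan on another day, inject habituated rats awake, and let them roam immediately. If you keep your schedule, expect values near baseline, including on later days, and add an awake-dosed positive control. The sensory explanation rests mainly on recordings, so this behavioral check matters.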